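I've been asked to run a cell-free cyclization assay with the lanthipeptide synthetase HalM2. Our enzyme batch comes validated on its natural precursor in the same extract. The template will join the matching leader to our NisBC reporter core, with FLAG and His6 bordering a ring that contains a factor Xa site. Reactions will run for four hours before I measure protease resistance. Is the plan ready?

Most people would worry that the enzyme won't work in extract, but the validation covers that.

What it doesn't cover is a substrate with detection groups right next to the reacting residues. Such additions alter a molecule's charge and surface, so the labelled form may behave quite unlike the original. I remember that in binding assays a dye can turn a soluble peptide insoluble, even from outside its binding motif. The reason is unknown, so I take from it only that a label needs testing.

My labels have been tested with NisBC alone. If HalM2 objects to one, resistance will be low, and I might decide that it can't form this ring and waste weeks changing the spacing.

A synthetase has to accept the tags as well as the core. ProcM, promiscuous as it is, can fail on a FLAG reporter that NisBC cyclizes, while the more neutral HA can restore the reaction. Charge is the probable cause, but no threshold is known, and HalM2 may be perfectly tolerant. I'll order a second template with HA replacing FLAG and run both, with and without HalM2. Enzyme-dependent resistance with HA alone would implicate FLAG. If both perform equally well, I'll keep the original.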